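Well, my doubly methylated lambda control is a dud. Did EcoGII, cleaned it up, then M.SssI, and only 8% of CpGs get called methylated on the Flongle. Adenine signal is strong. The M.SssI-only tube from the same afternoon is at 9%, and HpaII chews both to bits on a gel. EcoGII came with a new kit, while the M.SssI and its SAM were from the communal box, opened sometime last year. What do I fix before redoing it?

Replace the SAM, and preferably the M.SssI too. HpaII cutting both samples shows that the CpGs really are unmethylated, and the failed M.SssI-only tube clears EcoGII and the cleanup. Old SAM is the likeliest culprit because it degrades with storage and repeated thawing. The SAM from your new EcoGII kit evidently works, so you can use that.

To see whether the enzyme is salvageable, treat 1 µg of lambda with about 4 units of the old M.SssI and 160 µM fresh SAM in its supplied buffer for an hour at 37°C. Clean up and digest with HpaII. If it still cuts, buy new enzyme.

For the real prep, incubate for two hours, add fresh SAM and give it two more, then heat at 65°C for 20 minutes and clean up. I'd do M.SssI first so you can verify it before using more EcoGII. The DNA should resist HpaII but still be cut by MspI. If protection is partial, repeat the methylation. Freeze your SAM in single-use aliquots.

Keep the failed EcoGII sample as an adenine-only control, and sequence an M.SssI-only tube again. Dense m6A can distort CpG calls, so the double control may read lower even when fully methylated. Your 8 to 9% may largely be caller background, which untreated lambda would show.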